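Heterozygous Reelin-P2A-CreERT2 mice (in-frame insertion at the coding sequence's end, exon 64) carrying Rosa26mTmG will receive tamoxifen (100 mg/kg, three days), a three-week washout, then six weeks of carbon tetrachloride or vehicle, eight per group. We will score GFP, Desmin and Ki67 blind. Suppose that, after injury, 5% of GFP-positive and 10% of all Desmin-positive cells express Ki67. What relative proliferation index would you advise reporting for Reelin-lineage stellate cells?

The index compares Ki67 positivity in labelled cells with that in the whole Desmin-positive population. Could the engineered alleles distort it? That would require them to change proliferation substantially in labelled cells relative to their neighbours. The P2A insertion retains the full Reelin coding sequence, the other allele is untouched, and both populations carry the same alleles in the same livers. Recombination merely swaps one membrane fluorophore for another, so an appreciable distortion is unlikely. The washout also separates labelling from injury.

Calculate the ratio for each mouse and give a confidence interval across the eight injured animals. Report a relative proliferation index of 0.5 (5% divided by 10%), meaning that Reelin-lineage cells are half as often Ki67-positive as Desmin-positive cells overall.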